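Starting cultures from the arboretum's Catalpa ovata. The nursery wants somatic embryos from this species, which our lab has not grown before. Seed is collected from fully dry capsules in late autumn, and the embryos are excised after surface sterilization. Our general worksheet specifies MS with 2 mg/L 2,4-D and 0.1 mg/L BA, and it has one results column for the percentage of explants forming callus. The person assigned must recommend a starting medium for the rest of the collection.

These are mature embryos of a close relative of Catalpa bungei. In that species, 2,4-D with little cytokinin tends to produce brown callus that dies, while BA-rich medium produces green callus that can later turn embryogenic. A single percentage hides the difference. The evidence is narrow even for C. bungei, so treat its recipe as a candidate to check in C. ovata.

1. Prepare MS with 3% sucrose, 0.3% Phytagel and 0.2 mg/L NAA at pH 5.6–5.8, adding 1.0, 1.5 or 2.0 mg/L BA. This brackets the likely dose while keeping cytokinin dominant. Include the worksheet medium, since 2,4-D suits many species.

2. Set up three replicates of about 27 explants per medium, so that one odd plate cannot decide the result. Incubate in darkness at 25°C.

3. Begin with intact embryos, then separate the cotyledons, hypocotyl and plumule as they emerge. Renew the same medium every three weeks to prevent depletion.

4. At 20 days, record green, yellow and brown callus in separate columns. Favor the most green, and settle near ties by the least brown, because dying tissue adds nothing to yield.

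5. Transfer compact green pieces to DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16-hour days at about 50 µmol/m²/s. Do not cut the NAA, as far fewer pieces may turn yellow-green. Keep any healthy yellow callus separately, since it may also be useful.

6. Move yellow-green tissue to 1.5-strength or ordinary MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and inspect after 20 days. DKW serves the middle stage well but is a poor choice for this one.

7. Multiply the three stage rates to estimate yield, which may be only a few percent. Recommend a medium only after its callus has made embryos, because color alone proves nothing.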